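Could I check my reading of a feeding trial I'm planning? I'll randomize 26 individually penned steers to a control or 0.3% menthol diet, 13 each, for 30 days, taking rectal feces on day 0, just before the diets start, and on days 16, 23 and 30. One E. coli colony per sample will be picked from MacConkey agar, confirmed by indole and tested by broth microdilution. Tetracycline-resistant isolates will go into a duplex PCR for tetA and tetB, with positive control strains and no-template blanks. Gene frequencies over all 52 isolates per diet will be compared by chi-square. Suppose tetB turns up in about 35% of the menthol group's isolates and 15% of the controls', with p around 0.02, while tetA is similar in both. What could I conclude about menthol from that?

That would be about 18 versus 8 positive isolates, but they come from only 13 steers per diet, and a quarter of the samples predate any menthol. Could the groups simply have started out different? Steers can carry a resistant strain for weeks, so just three extra persistent carriers in the menthol group could contribute 12 positives, more than your whole gap of ten. Randomizing so few animals can easily leave that imbalance.

A test based on steers would allow for this chance, but your chi-square treats all 104 isolates as independent. Even a correlation of roughly 0.1 to 0.15 between samples from the same animal would take your p value to 0.05 or beyond.

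I'd tabulate tetB by day, then analyze days 16 to 30 with a logistic model that accounts for steer and day 0 status. Groups that start alike and then diverge would support an effect, although one colony is a crude baseline. From the pooled result alone, you couldn't conclude that menthol increased tetB carriage.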